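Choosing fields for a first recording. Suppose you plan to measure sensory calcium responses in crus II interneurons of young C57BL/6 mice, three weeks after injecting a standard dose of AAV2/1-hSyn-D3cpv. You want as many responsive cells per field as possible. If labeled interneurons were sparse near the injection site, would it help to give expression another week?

Sparse fields can arise because cells have already died. These interneurons are ready by days 3–4 and usable until around day 6, after which axons bleb and cells disappear. The loss is visible but has never been quantified.

For extra time, give 15% D-mannitol in PBS (30 mL/kg, intraperitoneally) 15 minutes before the virus, and mount the window 24 hours afterward. This gets you to about day 12.

Do not wait longer. Inject fresh mice, image from days 3–4, and finish 2–3 days before damage appears in pilot stacks taken every 2–3 days.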